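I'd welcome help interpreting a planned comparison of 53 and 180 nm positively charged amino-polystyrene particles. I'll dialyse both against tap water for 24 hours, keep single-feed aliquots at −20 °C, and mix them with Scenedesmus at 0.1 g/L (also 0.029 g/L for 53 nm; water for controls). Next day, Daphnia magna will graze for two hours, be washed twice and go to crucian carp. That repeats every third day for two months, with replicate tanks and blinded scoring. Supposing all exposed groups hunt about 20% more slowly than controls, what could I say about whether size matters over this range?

Hunting speed responds to neurological function, appetite and general condition, so it reveals a size effect only if the fish receive different sizes. Tap water dialysis could cause clumping, but its few millimolar salts are usually well below the level that rapidly coagulates charged latex.

Freezing is the larger threat. At −20 °C, growing ice forces particles together in pockets of concentrated brine, and unprotected polystyrene latex commonly aggregates irreversibly. One freeze can suffice, so single-feed aliquots offer no protection. Both stocks would probably reach the algae as clumps, many micron-sized, which Daphnia would still eat.

Could fish slow down without receiving any dispersed nanoparticles? Cationic aggregates could irritate the gut or impair the prey, giving similar deficits in every exposed group. The 0.029 g/L group matches the larger particles' nominal surface area, but aggregation undermines that match. Equal slowing at both 53 nm doses would also raise the possibility of a response plateau hiding size differences.

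The result would therefore show that these preparations slow hunting through the food chain, but not that size is unimportant between 53 and 180 nm. Freezing would probably have erased much of the intended contrast. Store the dialysed stocks at 4 °C, preparing fresh batches as needed, and compare fresh, stored and thawed samples by dynamic light scattering before starting. With distinct sizes confirmed at dosing and lower doses included to test for a plateau, similar slowing would become informative.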